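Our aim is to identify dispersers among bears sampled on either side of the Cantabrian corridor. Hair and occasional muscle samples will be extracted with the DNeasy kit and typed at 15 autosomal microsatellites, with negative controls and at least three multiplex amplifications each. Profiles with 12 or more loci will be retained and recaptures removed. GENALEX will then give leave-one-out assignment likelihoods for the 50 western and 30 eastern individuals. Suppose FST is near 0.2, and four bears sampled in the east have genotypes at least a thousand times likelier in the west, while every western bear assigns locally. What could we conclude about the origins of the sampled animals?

Let's follow a genotype from bear to likelihood. Hair carries little DNA, so an allele can be left behind during extraction or amplification, and one tuft can mix two animals. But repeated amplifications expose most dropout, and mixtures usually show extra alleles. Making an eastern bear look a thousand times more western would take errors pointing the same way at several loci, which is unlikely.

Next we compare each profile with reference frequencies. Could the smaller eastern sample mislead us? With 60 gene copies against 100, standard errors are at most roughly 0.065 and 0.05. That could flip borderline assignments, but hardly these, given an FST of 0.2. Leaving the other three candidates in the eastern reference actually makes each assignment conservative.

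Finally, western alleles could have arrived in a parent. A locally born cross carries one eastern allele at each locus, however, so we would usually see intermediate likelihoods and only occasionally a ratio this extreme.

We can conclude that the four are very likely western-born bears that dispersed east, while the sampled western bears appear to be of local origin. This does not show that the four bred, or that westward movement never happens.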